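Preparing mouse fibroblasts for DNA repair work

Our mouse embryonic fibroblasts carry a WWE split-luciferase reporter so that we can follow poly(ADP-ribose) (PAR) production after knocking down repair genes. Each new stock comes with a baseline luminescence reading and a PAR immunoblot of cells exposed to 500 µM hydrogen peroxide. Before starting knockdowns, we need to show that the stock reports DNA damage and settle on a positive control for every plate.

A quick test at the immunoblot dose could condemn a good stock. After 30 minutes of peroxide, this reporter's output climbs between roughly 12.5 and 50 µM and is suppressed at higher concentrations, even while PAR persists. Oxidative interference with the luciferase readout is suspected but unproven.

1. Seed 5,000–20,000 cells per well in 96-well plates the day before. Allow about eight wells per condition to average out variation.
2. Plate matched cells whose N-terminal luciferase fragment carries the WWE mutation R163A. It prevents PAR binding, so these cells reveal changes in the readout itself. A single T2A-linked vector keeps the two fragments at similar levels.
3. Prepare vehicle and 3.1, 6.25, 12.5, 25, 50, 100 and 200 µM peroxide. This step matters most, because the window is narrow and its known ceiling comes from one human osteosarcoma line. If only one dose fits, use 50 µM, or 25 µM for extra margin. Methyl methanesulfonate at a few hundred micromolar is an alternative stimulus.
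4. Treat for 30 minutes, change to medium containing 150 µg/mL D-luciferin, wait four minutes and read. The reporter is sensitive enough without kinetic reads or blocking PAR breakdown.
5. For each line and dose, calculate fold change = mean treated luminescence / mean vehicle luminescence. Score a sensor increase as PAR when the mutant stays flat. Score a decrease in both as interference.
6. Adopt a dose on the ascending part of the curve. If more peroxide gives less light, reduce the dose before altering the timing or construct.
7. Confirm specificity with inhibitors. Blocking PARP should lower the signal, and blocking the PAR-degrading enzyme PARG should raise it. A blank blot at these doses does not contradict the reporter, because blots are less sensitive.
8. Repeat the titration whenever cells, density, medium, exposure time or luciferase change. The window may move, and some lines may not respond to peroxide.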